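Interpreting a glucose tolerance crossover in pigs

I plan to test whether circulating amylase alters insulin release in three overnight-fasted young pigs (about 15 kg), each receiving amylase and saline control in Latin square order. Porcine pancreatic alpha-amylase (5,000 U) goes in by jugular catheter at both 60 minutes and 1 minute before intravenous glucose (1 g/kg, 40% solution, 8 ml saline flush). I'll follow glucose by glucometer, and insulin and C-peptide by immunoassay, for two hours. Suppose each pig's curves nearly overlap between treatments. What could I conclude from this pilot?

Overlapping curves are also what you would see if the amylase never reached a useful level, so exposure is the first thing to consider. A 15 kg pig has roughly 0.7 L of plasma, so each dose initially adds something like 7,000 U/L. Pigs have substantial amylase of their own, and supplier units don't translate directly into clinical ones, but this should be an appreciable addition. Losing it before the main insulin response would require a half-life of a few minutes, whereas amylase clears over something closer to hours. With the second dose given one minute before glucose, dilution or clearance is unlikely to explain a null result. Measuring amylase in spare plasma would document the rise.

The other question is whether the enzyme could distort the readout. Some glucometer strips respond to maltose, which could in principle hide a fall in glucose. That would take near-millimolar maltose, however, and fasted plasma contains almost no starch or glycogen from which to make it. Your hormone assays are independent of the strip chemistry, and C-peptide also guards against a change in secretion being masked by altered hepatic insulin extraction.

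You could reasonably conclude that this amylase regimen produced no large acute change in insulin release or glucose disposal after intravenous glucose in these fasted pigs. Overlapping C-peptide curves under matching glucose curves are your most direct evidence, and I would report each pig's paired differences in early response and area under the curve. Three animals leave room for a modest effect, and the result doesn't extend to chronic exposure or to oral glucose, where the gut and incretins contribute. Within those limits, it would be a valid negative pilot.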